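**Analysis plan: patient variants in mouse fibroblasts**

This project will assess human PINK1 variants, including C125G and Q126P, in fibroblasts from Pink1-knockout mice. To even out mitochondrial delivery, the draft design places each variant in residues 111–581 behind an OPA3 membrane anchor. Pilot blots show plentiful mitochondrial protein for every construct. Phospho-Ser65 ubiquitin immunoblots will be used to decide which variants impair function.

The conventional analysis would treat the unmutated fusion as fully active, but that reference may itself give no signal. Anchored PINK1 can be plentiful yet produce no detectable phospho-ubiquitin after depolarization, probably because it bypasses the TOM import complex. Reported Parkin recruitment does not validate it for phosphorylation blots.

We will therefore rebuild the variants in full-length PINK1. This preserves TOM delivery and tests the predicted helix beginning at Ile111, which packs against the C-terminal extension. Both named variants lie in that helix and should impair TOM association and activation.

Variants, wild type and kinase-inactive D384A will be expressed at controlled levels and exposed to vehicle or 10 µM CCCP for three hours, with OPA1 cleavage confirming depolarization. We will normalize PINK1, phospho-Ser228 and phospho-ubiquitin separately to mitochondrial loading, then to depolarized wild type.

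Where all three fall, blue native PAGE will follow. Losing the roughly 700 kDa PINK1–TOM complex more severely than D384A will suggest an interface defect.

Because anchoring results conflict across laboratories and may not transfer to mouse cells, the experimenter should also test the unmutated fusion.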